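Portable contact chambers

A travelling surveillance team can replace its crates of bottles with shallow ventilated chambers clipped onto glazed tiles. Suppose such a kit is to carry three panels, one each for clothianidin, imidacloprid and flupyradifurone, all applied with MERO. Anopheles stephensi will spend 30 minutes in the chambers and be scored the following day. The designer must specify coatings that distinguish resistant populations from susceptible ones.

Most designers would copy each bottle dose, area for area. However, these mixtures are up to about 200-fold less potent against Anopheles stephensi on tiles, so the kit could report resistance in susceptible populations.

Each compound needs its own dose-response curve, measured in the chambers with a susceptible colony. Use 2000 ppm MERO, include MERO-only controls, and span several orders of magnitude up to 500 mg/m². Flupyradifurone will probably require more. For the first, provisional kit, coat each panel at twice its fitted LC99.9, with MERO still at 2000 ppm.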